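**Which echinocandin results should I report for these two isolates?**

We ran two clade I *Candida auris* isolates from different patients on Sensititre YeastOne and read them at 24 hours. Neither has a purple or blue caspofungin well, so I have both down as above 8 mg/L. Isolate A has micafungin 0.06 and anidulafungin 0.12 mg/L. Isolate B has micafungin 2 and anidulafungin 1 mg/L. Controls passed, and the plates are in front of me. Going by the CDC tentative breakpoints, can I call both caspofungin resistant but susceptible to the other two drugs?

**Best answer:** Hold both reports. A may well be wild type, while B needs investigating for an *FKS1* mutation.

Their matching caspofungin colors tell you little. The indicator tracks metabolism, and some wild-type isolates turn it pink at every concentration even though the drug is restricting their growth. Real mutants produce the same color.

Start by placing each plate on a magnifying mirror and looking at the deposit in the drug-free well. Move up the caspofungin row until you reach the first well with about 50% less growth, paying no attention to the pink. That concentration is your MIC, and your record should state that it came from growth. Keep "above 8 mg/L" only if you never find that decrease. On future plates where caspofungin does turn purple or blue, use the first such well and overlook any pink ones beyond it.

Next, leave micafungin and anidulafungin on their color endpoints, along with fluconazole. Judging these by growth creates falsely susceptible results.

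Then compare the two companion echinocandins with 0.25 mg/L, since caspofungin should never decide resistance by itself. If either is higher, request *FKS1* sequencing or confirmatory testing. A passes this screen. B fails it on both drugs and should be referred regardless of what the mirror shows. Being under the tentative 4 mg/L breakpoint is weak reassurance, as mutants often read below it on YeastOne.

Bear in mind that the evidence is limited, with no link yet to treatment outcomes, and that 0.25 mg/L is not a clinical breakpoint. Estimating growth is also subjective and outside the manufacturer's instructions. Before adopting it, have two people independently score color and growth on blinded, sequenced isolates, including mutants and all-pink wild types. Run reference broth microdilution from the same suspensions and look at errors in both directions, checking against genotype too, since even the reference misses some mutants.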